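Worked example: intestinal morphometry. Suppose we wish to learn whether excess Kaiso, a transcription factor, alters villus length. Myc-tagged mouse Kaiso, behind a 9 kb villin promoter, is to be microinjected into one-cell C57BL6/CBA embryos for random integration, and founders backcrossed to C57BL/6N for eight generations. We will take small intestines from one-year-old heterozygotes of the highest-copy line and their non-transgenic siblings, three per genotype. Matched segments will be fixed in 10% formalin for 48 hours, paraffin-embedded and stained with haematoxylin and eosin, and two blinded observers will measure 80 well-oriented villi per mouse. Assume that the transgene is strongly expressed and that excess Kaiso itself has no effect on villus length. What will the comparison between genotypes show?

The comparison rests on a single line with a random integration site. Every transgenic mouse therefore carries both excess Kaiso and whatever the insertion did to the surrounding DNA. Backcrossing cannot separate the two, and high-copy arrays sometimes come with local deletions or rearrangements.

For this to alter the result, however, the insertion would have to affect one of the relatively few genes that influence villus length, and do so with a normal chromosome still present. Most insertions have no evident effect in heterozygotes, and a dominant effect on this particular trait is unlikely. Nothing here points to one. After eight backcrosses, less than roughly 1% of the unlinked genome remains CBA, and siblings share that residue at random. The small CBA segment that may travel with the transgene is similarly unlikely to matter.

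The remaining influences apply to both groups. Age is the same, matched segments account for the shortening of villi from duodenum to ileum, and identical processing gives similar shrinkage. Blinding guards against biased selection of villi.

We average the 80 villi to obtain one value per mouse and compare three values with three. The group means will differ a little through ordinary variation between animals. Given that excess Kaiso has no effect, the expected result is similar villus length in transgenic mice and their siblings, with a ratio near one and no significant difference between genotypes.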